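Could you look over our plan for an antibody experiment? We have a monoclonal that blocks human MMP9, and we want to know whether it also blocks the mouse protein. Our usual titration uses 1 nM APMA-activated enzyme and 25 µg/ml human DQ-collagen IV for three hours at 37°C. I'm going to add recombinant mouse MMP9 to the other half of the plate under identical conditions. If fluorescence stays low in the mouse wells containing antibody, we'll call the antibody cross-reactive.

The natural first move is to swap the enzyme and hold everything else constant. Here, though, expect the mouse wells to stay near background with or without antibody. Experience at the bench is that 1 nM mouse MMP9 gives no usable signal on human DQ-collagen IV, even when it cleaves other substrates. Low fluorescence would therefore show neither blockade nor a dead stock.

Move both species to DQ-gelatin so that you compare them on the same substrate.

1. Activate the enzymes as usual, and start with 1 nM mouse MMP9 and 0.25 nM human MMP9.
2. For each, prepare the antibody series, antibody-free wells and no-enzyme blanks.
3. Add gelatin to 25 µg/ml, and read at 485/520 nm after 30 minutes.
4. Where the antibody-free signal clearly exceeds the blank, calculate percent inhibition as 100 × [1 − (with antibody − blank) / (without antibody − blank)].

Use the human titration as your positive control for blockade on gelatin. Conclude that the antibody blocks mouse MMP9 if it reduces the mouse gelatin signal in a dose-dependent way.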